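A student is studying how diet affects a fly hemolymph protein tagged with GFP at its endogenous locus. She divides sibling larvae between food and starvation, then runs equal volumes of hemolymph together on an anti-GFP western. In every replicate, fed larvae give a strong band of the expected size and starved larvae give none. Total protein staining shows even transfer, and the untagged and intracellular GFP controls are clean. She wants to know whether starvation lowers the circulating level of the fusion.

Some circulating proteins never show on GFP blots because tagging blocks secretion, processing removes the tag or background hides them.

**When does that mislead?** It misleads when blanks across different candidates are counted as wrong predictions. Such screens need a panel of known circulating fusions to estimate the miss rate.

**Does it apply here?** No. Fed siblings show that this very fusion is secreted and detectable on the same membrane.

**What should she report?** She should take the usual reading, that starvation lowers the intact circulating fusion to below her detection limit.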